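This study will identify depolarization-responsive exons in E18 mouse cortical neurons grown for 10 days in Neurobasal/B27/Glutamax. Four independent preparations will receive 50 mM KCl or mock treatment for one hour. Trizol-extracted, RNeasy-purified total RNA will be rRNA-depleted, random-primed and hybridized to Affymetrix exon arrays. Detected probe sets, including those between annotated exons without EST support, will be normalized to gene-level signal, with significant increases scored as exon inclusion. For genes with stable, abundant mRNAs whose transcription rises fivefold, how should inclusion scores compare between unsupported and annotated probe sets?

The scores depend on which molecules reach the array. Total RNA that is rRNA-depleted and random-primed includes nascent transcripts and unspliced pre-mRNA, and RNeasy purification retains these long molecules. Annotated exon probe sets mostly measure mature mRNA, whereas unsupported probe sets between exons will often measure mainly intronic RNA.

These pools respond at different speeds. Introns typically turn over within minutes, so their abundance can approach the new transcription rate within the hour. Stable mRNA lags far behind. With an illustrative ten-hour half-life, fivefold transcription raises it only about 1.3-fold in one hour. Dividing intronic signal by gene-level signal then gives a rise of roughly fourfold without any change in splicing. Mock treatment cannot cancel this, because the precursor increase is itself caused by KCl.

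Array background will compress the effect, and some intronic probe sets will remain undetected. However, highly transcribed genes are the likeliest to have detectable precursors, and the detection filter selects those very probe sets.

Unsupported probe sets should therefore show systematically higher inclusion scores, up to roughly four- to fivefold (about 2 log2 units), while annotated constitutive exons stay near no change. Most of this apparent inclusion will be increased pre-mRNA. A candidate should be accepted only if it rises beyond neighbouring intronic probe sets and RT-PCR confirms that it is spliced to the flanking exons, preferably in cytoplasmic poly(A)-selected RNA.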